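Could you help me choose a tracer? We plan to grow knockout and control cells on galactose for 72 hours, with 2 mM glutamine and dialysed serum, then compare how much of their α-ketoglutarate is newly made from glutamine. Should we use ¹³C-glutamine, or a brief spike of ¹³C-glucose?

With any tracer drawn from the growth medium, I ask whether enough label will arrive at the reaction of interest. If the connection is long and carries little traffic, differences vanish in weak signals. That happens with serine synthesis on galactose, where glutamine scarcely labels 3-phosphoglycerate and a 10–30 minute glucose pulse works better.

Your measurement has no such bottleneck. Glutamine becomes glutamate and then α-ketoglutarate, keeping all five carbons, and cultured cells use this route heavily.

Use [U-¹³C₅]glutamine at your normal 2 mM in the galactose medium. Collect triplicates over a time course, correct for natural abundance, and compare M+5 glutamate and α-ketoglutarate between the lines.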